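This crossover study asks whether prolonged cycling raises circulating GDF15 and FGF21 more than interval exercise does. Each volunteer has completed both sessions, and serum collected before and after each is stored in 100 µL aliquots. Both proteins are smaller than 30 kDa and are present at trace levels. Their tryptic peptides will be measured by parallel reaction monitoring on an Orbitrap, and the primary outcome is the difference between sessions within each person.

Each aliquot will receive 100 µL of pure water and 300 µL of acetonitrile, making 60% by volume. After mixing, 10 minutes of bath sonication at 20 °C and 10 minutes at 12,000 × g, the supernatant will be vacuum-dried for digestion.

Substituting buffer for water will count as a protocol deviation. Added salt brings small proteins down at lower solvent strengths, eliminating the range in which albumin precipitates without them. Retreating to 50% would leave excess albumin. Urea is excluded because the solvent supplies partial denaturation and urea may hold albumin in solution.

Because these conditions have limited validation, pooled serum will first be screened from 45% to 70% in five-point increments. Pellets and supernatants will be assessed by stained gel and separate immunoblots. We will adopt the lowest percentage that removes albumin and retains both analytes, increasing the water if none qualifies.

Recovery will be the signal from intact protein added before precipitation divided by that from protein added afterwards, each corrected for endogenous signal. Sessions will be compared only once precision and sensitivity prove adequate, which may require additional size exclusion.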